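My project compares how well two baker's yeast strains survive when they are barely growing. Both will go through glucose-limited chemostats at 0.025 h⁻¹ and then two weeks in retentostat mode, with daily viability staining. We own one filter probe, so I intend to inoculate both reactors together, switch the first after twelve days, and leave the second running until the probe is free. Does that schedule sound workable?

Inoculate the second reactor later, so that both strains spend the same time in the chemostat. Count backward from each probe booking, confirm steady state, and switch at about seven volume changes, roughly your twelve days. Steady readings do not guarantee equal adaptation to scarcer glucose. In Komagataella phaffii, a longer slow chemostat can lower later viability and nearly double maintenance, so waiting could mimic a strain difference. For baker's yeast this is a precaution, and you should not assume the same size of effect. Replicating one strain at two durations would tell you whether it matters.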